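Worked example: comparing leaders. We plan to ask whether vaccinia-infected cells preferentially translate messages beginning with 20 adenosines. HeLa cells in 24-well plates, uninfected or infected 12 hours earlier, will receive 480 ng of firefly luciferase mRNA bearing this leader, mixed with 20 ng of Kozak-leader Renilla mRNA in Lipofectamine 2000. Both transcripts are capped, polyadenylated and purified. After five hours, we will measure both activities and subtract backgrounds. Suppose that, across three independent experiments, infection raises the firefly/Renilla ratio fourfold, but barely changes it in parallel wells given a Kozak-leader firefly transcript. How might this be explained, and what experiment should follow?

Let's follow a firefly message. It enters in the same lipid complexes as Renilla and reaches a cytoplasm already 12 hours into infection. Throughout our five hours, that cell remains in late infection, with host messages depleted and ribosomes largely translating viral messages that carry 5′ poly(A) leaders. Our reporter resembles those messages, and its cap and tail let it start work immediately.

Could infection simply change how much reporter gets in or survives? It could, especially since vaccinia makes decapping enzymes. But shared changes in delivery or decay cancel against Renilla, and effects on the firefly coding sequence or protein would also appear in our Kozak wells. We would need roughly fourfold more message, averaged over the incubation, because of the leader alone and only during infection. That is possible, but less likely than a change in initiation, which leaders directly govern.

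So our best reading is that infection gives the poly(A) leader a relative translational advantage, plausibly because it needs less help from cap-binding factors. Next, we compare both leaders carrying either a normal cap or a nonfunctional ApppG cap, with and without infection, measuring reporter RNA alongside. If the poly(A) reporter retains more of its activity without a functional cap in infected cells, that supports reduced cap dependence.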